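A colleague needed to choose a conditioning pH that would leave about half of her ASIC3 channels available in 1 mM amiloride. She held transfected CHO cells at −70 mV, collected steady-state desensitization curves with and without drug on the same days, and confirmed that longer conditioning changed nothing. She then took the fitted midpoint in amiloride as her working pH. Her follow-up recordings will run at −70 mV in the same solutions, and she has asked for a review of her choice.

A hastily borrowed midpoint would overstate amiloride's protection if it were carried from negative to positive voltage. There, pore block by the charged drug weakens and the desensitization shift nearly disappears, although other gating effects remain. Her calibration and follow-up, however, are both at −70 mV in matching solutions. Whatever the pore contributes is already included in her curve, so she needs no voltage series. Her choice is sound. She should condition at the fitted midpoint, keep the same timing, and run her usual drug-free controls alongside.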